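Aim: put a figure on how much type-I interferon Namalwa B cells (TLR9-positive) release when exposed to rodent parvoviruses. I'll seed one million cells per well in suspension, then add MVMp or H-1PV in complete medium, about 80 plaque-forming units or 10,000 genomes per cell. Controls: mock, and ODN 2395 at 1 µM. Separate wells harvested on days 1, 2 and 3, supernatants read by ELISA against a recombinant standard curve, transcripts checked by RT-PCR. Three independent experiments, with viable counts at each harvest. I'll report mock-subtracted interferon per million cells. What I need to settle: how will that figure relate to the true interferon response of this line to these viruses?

I first wonder whether too little virus gets in, giving a misleading negative. Assuming 1 ml per well, there are 10 billion genomes per ml, and diffusion should bring small capsids into contact with cells within minutes to tens of minutes, against days of exposure. Both viruses bind widely distributed sialylated glycans and are endocytosed. Even 1% uptake delivers 100 genomes per cell, so exclusion would have to be almost total. That seems unlikely, and endosomal TLR9 sensing needs no productive infection.

Could the cells consume their interferon? Roughly 1,000 receptors on each of a million cells amounts to about 2 pM, against dissociation constants of roughly 100 to 1,000 pM for interferon-α. Only about a percent or less is bound at once. Repeated internalisation could remove some tens of percent over days, but should not erase a substantial response, and the early harvest and transcripts provide checks.

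Growth also competes with the schedule. Doubling roughly daily could give four to eight million cells by day 3, crowding the mocks while virus may slow the treated wells. The viable counts will reveal this, and I would state the denominator and trust days 1 and 2 most.

I expect the figure to be a fair estimate of net release of the interferon subtypes that the ELISA recognises, modestly below total secretion. If protein and transcripts stay at mock levels while ODN 2395 induces them, I would read that as a real lack of detectable response under these conditions, and report release as below the assay's detection limit.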